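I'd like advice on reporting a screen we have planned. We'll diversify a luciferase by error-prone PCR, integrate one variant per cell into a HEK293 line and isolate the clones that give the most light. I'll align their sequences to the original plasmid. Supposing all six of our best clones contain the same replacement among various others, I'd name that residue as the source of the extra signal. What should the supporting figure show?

Naming that residue from the alignment could credit a bystander and overlook the changes that really add light. Some error-prone PCR libraries are dominated by one mutation before selection, so even dissimilar winners all inherit it. Whether yours will be is something to measure, and the original plasmid's sequence won't tell you.

Freeze part of the integrated cell pool before screening, and sequence about four clones picked blind from it. Show these beside the winners in your first panel. If they have the replacement too, describe it as probable background and investigate the winners' other mutations first. If they lack it, present it as a candidate, and sample more clones if you want to call it enriched.

For the second panel, compare sequence-verified parental luciferase with single mutants, including the common replacement. Where an unshared mutation does nothing alone, also test it on top of that replacement, with the replacement alone as its control. Name the residues whose changes increase light over the matched control.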